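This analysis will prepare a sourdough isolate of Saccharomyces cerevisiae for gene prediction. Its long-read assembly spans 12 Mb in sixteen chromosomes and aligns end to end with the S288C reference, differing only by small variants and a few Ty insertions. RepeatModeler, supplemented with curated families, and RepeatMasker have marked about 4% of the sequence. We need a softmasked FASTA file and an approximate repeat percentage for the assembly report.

We will use the existing annotation. These two programs can seriously undercount when an assembly holds long satellite arrays, a particular risk in large genomes with poor repeat libraries. Such cases need a separate tandem search. This assembly, however, matches a compact, thoroughly annotated reference throughout, leaving no room for a large unrecognized satellite fraction. We will therefore merge the RepeatMasker intervals, divide their length by assembly length, and report the result with the library used. Applying those intervals with `bedtools maskfasta -soft` will provide the gene prediction input.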